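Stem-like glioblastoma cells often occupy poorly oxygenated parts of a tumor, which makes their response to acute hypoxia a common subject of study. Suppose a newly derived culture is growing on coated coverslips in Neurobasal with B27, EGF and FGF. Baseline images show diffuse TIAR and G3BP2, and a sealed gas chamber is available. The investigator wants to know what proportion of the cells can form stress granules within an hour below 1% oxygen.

Change the medium first. Neurobasal includes about 0.23 mM sodium pyruvate, which can suppress hypoxic granules and make responsive cells appear negative. Roughly an hour before gassing, rinse all coverslips, including normoxic controls, into serum-free, high-glucose DMEM containing glutamine but lacking pyruvate. One hour of hypoxia, followed by immediate fixation, can then reveal granules in a majority of cells. Support for this effect is still limited, so test growth medium and a 1 mM pyruvate add-back alongside, at both oxygen levels. The add-back separates losing pyruvate from losing the supplements.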